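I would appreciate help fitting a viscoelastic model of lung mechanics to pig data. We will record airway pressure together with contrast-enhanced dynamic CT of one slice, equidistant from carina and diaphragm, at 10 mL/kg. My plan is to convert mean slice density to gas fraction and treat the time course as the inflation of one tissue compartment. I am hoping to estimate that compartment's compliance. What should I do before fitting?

Test the assumption that your compartment contains the same tissue throughout. In this preparation, lung is about 3 HU denser for each millimetre cranially. Caudal sliding probably shrinks the observed inspiratory fall, and your model would read that as stiffness.

Since labs have obtained conflicting results, measure the profile yourself. Image a stack of three touching 5 mm slices, centred on the modelled one, all at once in a few ventilated pigs. Retain your contrast and segmentation methods, compare slice means within each breath phase and injury group, and verify caudal motion against a bronchial landmark.

If the cranial slice is densest and the landmark moves caudally, the measured fall probably understates the tissue's change. Similar densities suggest little motion bias, and the opposite slope may enlarge the fall. In neither of those cases is it conservative.

A gradient-times-displacement term remains an untested correction, so leave it out of the main fit. Fit the uncorrected densities, and report an apparent compliance for the fixed plane together with the direction of bias your check supports.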